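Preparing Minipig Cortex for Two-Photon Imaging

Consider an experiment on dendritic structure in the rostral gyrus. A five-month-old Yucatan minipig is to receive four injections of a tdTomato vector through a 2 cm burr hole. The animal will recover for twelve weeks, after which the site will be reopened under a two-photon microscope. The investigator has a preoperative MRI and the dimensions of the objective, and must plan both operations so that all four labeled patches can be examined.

The most important decision is to put the injections in the half of the opening nearest the midline. An even grid assumes that bone and brain stay in register. At this age, however, the skull thickens and remodels while the brain grows little and tilts relative to it. Within one to three and a half months, lateral cortex lies under bone, whereas medial cortex remains in view. Even central sites cannot be counted on.

1. Position the hole so that the target falls in its medial half.

2. Make room beneath the dura by tilting the table 30–45 degrees head-up and lowering end-tidal CO2 to 33–35 mmHg. Slide a flat, transparent silicone (PDMS) disk 5–10 mm under the dural edges. Without it, healing dura adheres to the cortex and tears it on removal. Glue the disk to the dura, since loose disks migrate and sutures tear through.

3. Inject through the disk, separating the four medial sites from front to back. Avoid the sagittal sinus and its veins, and leave clearance for the objective. Photograph the sites against the vessels and measure their distances from the rim.

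4. Limit ingrowth by lining the hole with a rigid polypropylene ring. Keep it separate from the disk, since an attached rim makes insertion traumatic. Close the skin over everything to protect against rubbing.

5. At reopening, match the vessels, repeat the measurements, and image the most medial sites first. If a site is missing, trace its vessels to the rim, extend the hole laterally, resecure the disk, and check fluorescence before declaring failed expression.

6. If the entire field is opaque, look for a new membrane beneath the disk. Remove it and replace the disk.

The evidence for medial placement is qualitative and comes from young castrated males, with no established margin in millimeters. Use the paired rim measurements to refine placement in subsequent animals.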